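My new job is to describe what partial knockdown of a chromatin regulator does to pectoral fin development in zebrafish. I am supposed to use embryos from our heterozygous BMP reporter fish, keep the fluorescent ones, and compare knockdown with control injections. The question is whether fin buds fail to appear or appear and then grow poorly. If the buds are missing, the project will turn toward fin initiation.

I need the embryos I was going to discard. If I keep only fluorescent ones, any interaction between the transgene and the knockdown will look like the knockdown's own work. Good fins in the controls won't reassure me, because healthy tissue can absorb a disturbance that weakened tissue cannot.

The case I know is in fly eye discs. Partial Cdc16 knockdown leaves a furrow that progresses poorly, but with dpp-lacZ present none forms, although the reporter alone allows one. That doesn't establish the same effect in fish, but starting versus progressing is exactly my question.

So I'll outcross a heterozygote, inject siblings alike and raise them at one temperature. I'll confirm carrier status by genotyping. The knockdown must be mild enough that fins could get worse, or a match would tell me little. I'll score bud presence and fin length in brightfield, which works equally well in both groups.

If carriers consistently differ, the reporter or something inherited with it is modifying the phenotype. If they match, the original design is fine. Until then, I'll base the project's direction on the noncarriers.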